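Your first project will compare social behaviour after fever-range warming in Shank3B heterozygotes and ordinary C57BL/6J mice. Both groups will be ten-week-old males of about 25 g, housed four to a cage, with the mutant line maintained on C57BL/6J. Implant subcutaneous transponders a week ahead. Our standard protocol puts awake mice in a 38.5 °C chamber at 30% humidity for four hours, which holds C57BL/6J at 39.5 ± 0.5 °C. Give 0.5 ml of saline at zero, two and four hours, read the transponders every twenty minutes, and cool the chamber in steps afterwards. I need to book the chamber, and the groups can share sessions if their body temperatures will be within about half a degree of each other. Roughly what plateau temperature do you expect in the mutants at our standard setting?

At 38.5 °C ambient, a mouse at 39.5 °C has only a one degree gradient for shedding heat, so its plateau depends mainly on the chamber, its metabolic heat production and evaporation. To differ from your usual mice, the mutants would need an appreciable change in one of the last two. Size, age, sex, housing and background are matched, which removes the usual reasons for a protocol transferring badly.

The most tempting reason to expect overheating is that people with SHANK3 deficiency can sweat poorly and tolerate heat badly. Mice, however, do not rely on sweating for cooling. They spread saliva and lose water through breathing, so that human feature does not carry over directly. Shank3 is also involved in sensory signalling, including heat pain, but altered sensitivity to noxious heat does not imply a different core temperature under sustained warming. Nor can the animals choose a cooler place in a uniform chamber.

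Behaviour could matter, since extra grooming might spread more saliva and lower activity might generate less heat. Those traits are most evident in homozygotes, though, and are generally mild in heterozygotes, so I see no basis for predicting a shift of half a degree. A different inflammatory fever response would be beside the point, because you are imposing heat without giving a pyrogen. Dehydration could push temperatures up late in the session, but both groups receive the same saline at the same body weight and humidity. The subcutaneous readings may differ slightly from core temperature, but should do so equally in both groups, with a week allowed for healing.

I therefore expect the mutants to plateau at about 39.5 °C, with most animals between 39 and 40 °C and the group mean within half a degree of the controls. I am fairly confident, although this is an inference from physiology and not a measurement in this line. Your scheduled twenty-minute readings will already reveal any unexpected separation, so book shared sessions at the standard setting.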